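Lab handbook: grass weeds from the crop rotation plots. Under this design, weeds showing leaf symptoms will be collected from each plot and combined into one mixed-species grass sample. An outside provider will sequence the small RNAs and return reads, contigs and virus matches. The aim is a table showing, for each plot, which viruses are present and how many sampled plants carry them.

1. Extract each plant before mixing, and freeze spare tissue. Counting and retesting both need individual material.
2. Merge the virus matches from all plots into one candidate list. Positive sequencing calls in grasses are dependable, but over half of the RT-PCR detections can be absent from them.
3. **Run RT-PCR for every candidate on every pool, including those the provider calls negative.** A pool of mostly positive plants can yield no viral contigs. Exempt no plot on the strength of another's library, because similar positive fractions can give read counts a thousandfold apart.
4. Include a positive control and an extraction blank, and sequence the products. Host sequence can amplify at the expected size.
5. Re-extract the plants behind unexpected positives. Only count bands that repeat.
6. Test every plant in each RT-PCR-positive pool, since reads cannot supply a count. Give positives over plants tested, with a binomial interval, labelled as applying to symptomatic plants.
7. Enter double negatives as "not detected by either method". Wherever RT-PCR is outstanding, mark the count as undetermined and do not enter zero.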